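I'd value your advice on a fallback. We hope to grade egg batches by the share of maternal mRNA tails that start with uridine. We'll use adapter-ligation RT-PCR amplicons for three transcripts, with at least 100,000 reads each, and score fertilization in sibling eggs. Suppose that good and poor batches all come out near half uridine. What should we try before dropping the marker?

Most people would first worry about read depth, but at 100,000 reads the counting error is well under one percentage point.

I would look instead at the fact that every batch is seen through one technique. Whatever that technique adds is added throughout, so a steady number can be mistaken for a true one. Peptide modellers can get the same incorrect fold in run after run, because each simulation is stuck behind the same barrier.

Your batches could be agreeing for a comparable reason. Ligation-PCR amplicons can give about as much first-position uridine as adenosine where other methods give very little, and no one has established why. You might conclude that all eggs carry abundant junction uridine when few tails do.

Try a different library preparation next, because refiltering those reads cannot rule out method bias. Take RNA from good and poor batches into ribodepleted RNA-seq, and collect a few dozen junction reads per transcript from each. That should distinguish half from a few percent, though subtle batch differences would need more. Compare position and frequency between methods, and treat the amplicon value as a property of the eggs only if they agree.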